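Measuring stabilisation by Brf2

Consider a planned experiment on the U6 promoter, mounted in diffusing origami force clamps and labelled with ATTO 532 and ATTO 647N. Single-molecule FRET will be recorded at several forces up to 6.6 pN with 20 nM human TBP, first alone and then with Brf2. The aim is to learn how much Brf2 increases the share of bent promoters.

Two signals crowd together in this experiment. U6 bent by TBP alone lies near E = 0.4. Beside it, at about 0.4–0.5, lies density of unresolved origin that appears when protein and origami are combined. Counting both as bent risks overstating bending by TBP alone, while deleting the region throws away real complexes.

Begin with the same labelled promoter as a free duplex, measured alone and with each protein mixture. The duplex bends but lacks the extra density, a distinction that protein-free clamps cannot provide. Then identify bent U6 by its behaviour: it dwindles at higher force and shifts to high FRET with Brf2.

Estimate the middle area from normalised Brf2 histograms with well-separated outer peaks, spanning as wide a range of bent fractions as possible. Refit with that component omitted, fixed and free. If it is absent from the duplex, its free area is steady within replicate error, and the conclusions agree, carry it into the TBP-only fits as a fixed-area nuisance Gaussian. Count the remaining force-sensitive population near 0.4 as bent.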